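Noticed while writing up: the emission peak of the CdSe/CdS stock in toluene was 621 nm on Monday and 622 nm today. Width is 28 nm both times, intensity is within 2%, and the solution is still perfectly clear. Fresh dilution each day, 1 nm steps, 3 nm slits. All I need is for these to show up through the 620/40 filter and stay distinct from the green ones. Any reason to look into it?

No, there's nothing here I need to look into. A 1 nm difference is a single step of the scan and well inside the 3 nm bandpass. The top of a 28 nm wide peak is flat enough that a little noise can move the highest reading from one point to the next. The unchanged width and clear solution are what I'd expect from a healthy stock, and agreement within 2% is good for two separate dilutions.

It also makes no practical difference to detection. My 620/40 filter passes roughly 600 to 640 nm, and the half-maximum points are about 607 and 635 nm for Monday and 608 and 636 nm for today. Most of the emission gets through either way, and the separation from the green dots is effectively unchanged.

I'll record the emission maximum as 621 to 622 nm with a width of 28 nm in toluene, note the step size and slits, and carry on with the write-up.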